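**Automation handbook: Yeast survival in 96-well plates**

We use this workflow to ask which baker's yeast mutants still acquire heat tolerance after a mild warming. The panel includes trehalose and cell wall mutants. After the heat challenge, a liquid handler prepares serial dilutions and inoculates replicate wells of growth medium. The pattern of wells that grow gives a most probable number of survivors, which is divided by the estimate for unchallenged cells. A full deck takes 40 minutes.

1. **Choose prototrophs with matched markers.** Nutritional defects can confound the comparison, particularly a uracil requirement, since UDP-glucose supplies trehalose synthesis. Use a medium that supports the whole panel, remembering that baker's yeast tps1Δ generally cannot grow on glucose.

2. **Validate the reservoir liquid before screening.** This step matters most, because a cell killed on the deck is scored as killed by heat. Dilute each strain into PBS, fresh medium and 1 M sorbitol, wait 40 minutes, and inoculate. Calculate recovery as the estimate from each liquid divided by that from medium. PBS can kill trehalose-deficient *Candida albicans*, apparently by hypoosmotic shock. Extending that concern to this panel is a precaution, which this step tests.

3. **Include prewarmed and challenged cells in the validation.** Reported survival is real survival × (fraction of challenged cells surviving dilution / fraction of unchallenged cells surviving dilution). The usual normalization works only if those fractions are equal. Otherwise the robot reproduces the same bias on every run.

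4. **Use sterile 1 M sorbitol unless recovery is poor.** Apply it to washes and control strains too, so that handling is identical. PBS is acceptable only where no strain or treatment loses viability in it.

5. **Transfer 20 µl into 180 µl at each step and inoculate promptly.** Short waits limit losses. Retain the early dilutions, since heated samples may contain few survivors.

6. **Adjust the challenge for each strain.** Sensitive mutants need milder exposure to reveal both gains and losses. Keep that exposure the same with and without prewarming.

7. **Measure trehalose before and after the challenge.** Sampling only beforehand can miss accumulation under stress.

8. **Rerun unvalidated PBS results before labeling a gene "not required."** Apparent protection can vanish or reverse under better assay conditions, and no general multiplier corrects archived values.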